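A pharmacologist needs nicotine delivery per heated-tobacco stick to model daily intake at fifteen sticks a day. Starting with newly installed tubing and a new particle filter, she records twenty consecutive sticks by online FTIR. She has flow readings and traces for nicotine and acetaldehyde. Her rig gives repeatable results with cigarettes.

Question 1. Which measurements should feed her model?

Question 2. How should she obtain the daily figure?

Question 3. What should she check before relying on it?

Answer 1. She should keep the sticks from the very first onward, for as long as nicotine peaks with acetaldehyde and its yield holds. Condensate collecting in the tubing and filter can soak up nicotine and release it slowly, so later peaks become smaller and later. Averaging a late plateau would carry that loss into her intake estimate. Cigarettes may not show the effect, so they offer no assurance.

Her twenty sticks serve as a pilot, which needs at least ten. She should plot each stick's yield and lag, meaning nicotine's peak time minus acetaldehyde's. A sensible but untested rule is to stop before lag increases by over one measurement interval, or yield falls by over twice the standard deviation of replicate first sticks. Three or four sticks is a starting point.

Answer 2. She should make several short runs, each with clean, short lines and a fresh filter, while monitoring sample flow. Dilution must limit filter loading without pushing nicotine near its quantification limit, around 1 ppm, where the tail disappears.

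Each yield is Y = Q × ∫(C − background) dt, with Q the total diluted flow and C the diluted mass concentration at the same temperature and pressure. The integral includes the tail, and estimates from peak concentration are only upper limits. She averages retained sticks within runs, then reports the mean, the spread across runs and her cutoff. Fifteen times that mean is the daily delivery under her puffing regime, before allowing for absorption.

Answer 3. Cleaning should restore the original signal and timing, and air-only puffs will expose carryover. She should also compare with pad collection and chromatography, since even a fresh filter can remove nicotine in droplets. Evidence for the drift is thin, and heating is not a proven cure, so her own pilot decides. If timing and recovery stay stable, she can keep every stick.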